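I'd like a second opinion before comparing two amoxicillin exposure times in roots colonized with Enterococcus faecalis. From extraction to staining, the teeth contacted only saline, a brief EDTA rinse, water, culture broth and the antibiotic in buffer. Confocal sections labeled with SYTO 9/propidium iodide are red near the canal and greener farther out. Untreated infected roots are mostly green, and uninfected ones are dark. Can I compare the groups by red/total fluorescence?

Red signal appears when propidium iodide enters bacteria with damaged membranes. It can also come from dentin eroded by sodium hypochlorite, especially with EDTA, which imitates a killing gradient. Your teeth never contacted hypochlorite, so that concern does not apply, and your dark uninfected roots agree. Go ahead with red/(red + green), keeping acquisition settings fixed. Compare exposure times at matching depths and root levels against the untreated infected roots, with the tooth as your experimental unit. Report the ratio in the usual way, as an index of bacterial membrane damage.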